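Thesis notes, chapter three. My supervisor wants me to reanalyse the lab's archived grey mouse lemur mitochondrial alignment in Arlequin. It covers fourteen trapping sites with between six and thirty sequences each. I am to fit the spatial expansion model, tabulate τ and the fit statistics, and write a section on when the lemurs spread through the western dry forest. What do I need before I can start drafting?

I need figures as well as that table. With this species, strong structure and two nonzero mismatch peaks give a passing fit that reproduces just one. Each site's τ goes with its dominant peak, younger or older, and dates end up severalfold apart. My table would hide the omitted peak.

So I'll plot observed against fitted distributions for polymorphic sites with at least ten sequences, plus the pooled set. I'm after a peak that the pooled curve ignores and that turns up inside sites too.

If it's there, the table gets columns for both peaks and for the one τ follows, with no mean τ. I'll also simulate two successive expansions before interpreting anything, comparing my curves with the mean and 95% envelope of 1,000 replicates. I'd be picking the times from my own peaks, so resemblance would only show that the scenario is possible.

Each peak then gets a provisional age: its position times generation time in years, divided by twice the product of sequence length and per-nucleotide, per-generation mutation rate. I'll give ranges over sites and rates. The overlays come first, tomorrow morning.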